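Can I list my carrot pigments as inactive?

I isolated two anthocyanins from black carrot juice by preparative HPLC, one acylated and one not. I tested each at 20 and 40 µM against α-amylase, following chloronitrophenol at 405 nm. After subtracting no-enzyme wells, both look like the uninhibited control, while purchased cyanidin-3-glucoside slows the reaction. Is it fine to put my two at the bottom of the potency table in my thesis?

Remeasure the rates without light before you rank them. Black carrot isolates can exaggerate the 405 nm signal enough to cancel roughly 10–25% inhibition. Something co-purified may strengthen the product's absorbance, though that is unproven. Your no-enzyme wells contain no product, so they would miss it.

Single-injection isothermal titration calorimetry avoids this. Equilibrate about 1 mM substrate at 37 °C, with or without 100 µM pigment. Inject enzyme once, to about 5 nM, and record baseline-corrected power P(t) until it returns to baseline. Integrate for the running heat Q(t) and total heat Qtot. With starting substrate S0, plot v = S0 × P(t)/Qtot against S = S0 × (1 − Q(t)/Qtot). An inhibitor lowers the initial power and lengthens the run, leaving total heat about the same.

Include your cyanidin-3-glucoside at equal concentration, then repeat at 20 and 40 µM to rule out a dose effect. If only the heat shows inhibition there, build your table from calorimetry. Labs have had mixed results, so let this check decide. Your isolates could still be inactive.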